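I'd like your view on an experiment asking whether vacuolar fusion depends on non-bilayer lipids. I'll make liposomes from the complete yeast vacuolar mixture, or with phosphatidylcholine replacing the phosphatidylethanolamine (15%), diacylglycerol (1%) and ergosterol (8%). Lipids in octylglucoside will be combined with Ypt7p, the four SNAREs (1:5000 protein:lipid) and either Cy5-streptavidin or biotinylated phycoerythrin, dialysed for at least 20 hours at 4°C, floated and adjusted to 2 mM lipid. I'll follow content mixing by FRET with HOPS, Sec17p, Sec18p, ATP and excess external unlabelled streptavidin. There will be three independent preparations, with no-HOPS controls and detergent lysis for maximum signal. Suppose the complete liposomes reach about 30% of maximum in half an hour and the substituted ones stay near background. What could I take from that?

Let's follow a SNARE through the preparation. As octylglucoside leaves during the cold dialysis, its hydrophobic anchor settles into a forming bilayer. Phosphatidylcholine readily makes sealed vesicles and accommodates such anchors, and flotation then removes unincorporated protein. On warming, Sec17p and Sec18p free the SNARE from cis complexes, HOPS tethers its vesicle through Ypt7p, and it can pair across the gap. The lipids must then bend into a fusion stalk, which small-headed lipids favour and phosphatidylcholine resists.

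Could our SNARE instead be missing or facing inward in the substituted vesicles? Fusion is sensitive to density at 1:5000, but falling from 30% to background would probably take a severalfold loss of accessible protein. With the same detergent, anchors and acidic lipids, we expect much smaller differences. A gel of the floated vesicles, with protease accessibility, would confirm that.

Could the reporters hide fusion? These large proteins should stay trapped in phosphatidylcholine-rich vesicles, and detergent lysis would reveal poor loading. Any biotinylated reporter that escapes meets excess unlabelled streptavidin, so leakage cannot plausibly produce the positive signal either.

Provided the no-HOPS controls stay low, we can conclude that efficient HOPS-dependent fusion at this SNARE density requires phosphatidylethanolamine, diacylglycerol and ergosterol as a group, supporting a role for non-bilayer lipids. We cannot yet say which lipid matters most, or whether the block lies at tethering, SNARE pairing or bilayer merger. Individual add-backs and a trans-SNARE pairing assay would address those questions.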